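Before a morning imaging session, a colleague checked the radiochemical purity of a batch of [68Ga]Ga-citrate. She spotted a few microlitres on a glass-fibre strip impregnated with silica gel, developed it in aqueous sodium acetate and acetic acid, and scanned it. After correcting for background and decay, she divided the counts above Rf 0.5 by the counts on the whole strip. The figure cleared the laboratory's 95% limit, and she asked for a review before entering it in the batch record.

Her calculation is appropriate. The thing to look at in any acetate run of this tracer is the strip material. On Whatman-type cellulose paper, free 68Ga can divide between peaks near Rf 0.2 and 0.95. The faster portion then lies under gallium citrate and inflates the purity.

She used silica gel on glass fibre, which is iTLC-SG, so that concern does not apply. On this support, free gallium remains near Rf 0.1 while the product travels to about 0.9. Her boundary at 0.5 falls between them, and purity is 100 × product counts / total strip counts, just as she calculated.

Laboratories do not all report the same migration, so the usual eluate control belongs on file. It should show a single peak near the origin and an empty product region. The routine colloid result comes from a second iTLC-SG strip in acid-citrate-dextrose, as the percentage left at the origin. That amount needs no further subtraction, because her acetate strip should already count it as impurity.

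She can enter the figure as it stands.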